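A rule fitted to one group treats that group's habits as universal, so it hides the ways in which outsiders differ.

For example, staphylococci are screened for antibiotic resistance by measuring the growth-free zone around a disc, with one passing size for the genus. Resistant Staphylococcus pettenkoferi sometimes passes, probably because its normal zones are so large that shrunken ones still qualify.

**Apply it**

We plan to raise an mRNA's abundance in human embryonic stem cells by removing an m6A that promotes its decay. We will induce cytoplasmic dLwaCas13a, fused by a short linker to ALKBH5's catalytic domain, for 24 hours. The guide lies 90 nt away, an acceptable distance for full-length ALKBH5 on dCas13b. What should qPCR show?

An acceptance limit has again crossed between unlike cases.

| Disc screen | RNA editing |
|---|---|
| Genus-wide cutoff | Acceptable guide distance |
| Typical staphylococci | Long-reaching dCas13b editor |
| Species with large zones | Fusion with short reach |
| Ineffective drug passes | Ineffective guide passes |

Expect no rise, and a temptation to dismiss the mark as unimportant. The short reach may reflect weaker RNA binding by the isolated domain.

**What to do**

Learn this construct's own rule: the spacer should cover the methylated adenosine, even though ALKBH5 prefers unpaired RNA. On the limited evidence available, even 3 nt away is too far. Choose two or three unique 28-nt windows containing the site, with −14 to +13 as the default, and use their reverse complements. Confirm demethylation with the site-specific SELECT assay before interpreting abundance.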